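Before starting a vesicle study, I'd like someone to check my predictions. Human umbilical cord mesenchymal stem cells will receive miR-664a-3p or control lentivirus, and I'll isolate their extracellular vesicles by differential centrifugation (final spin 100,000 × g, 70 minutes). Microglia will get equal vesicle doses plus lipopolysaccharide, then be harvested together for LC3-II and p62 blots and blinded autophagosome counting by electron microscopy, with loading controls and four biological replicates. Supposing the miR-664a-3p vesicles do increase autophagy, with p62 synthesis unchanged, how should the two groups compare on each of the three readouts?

When autophagy is induced, cytosolic LC3-I is joined to phosphatidylethanolamine to form LC3-II, which sits on autophagosome membranes and broadly tracks their abundance. The adaptor p62 links cargo to LC3 and is destroyed along with that cargo in the lysosome, so at constant synthesis its level falls as degradation increases.

Blocked lysosomal clearance also raises LC3-II and autophagosome numbers, which might seem to make a single harvest ambiguous. However, you are predicting from a real increase in autophagy, and your panel separates the two cases anyway, because a block would leave p62 steady or accumulating. Both groups also share the lipopolysaccharide, vesicle dose and harvest time.

Compared with microglia given control vesicles, those given miR-664a-3p vesicles should therefore have more LC3-II relative to the loading control, seen as a stronger lower band at roughly 14–16 kDa. They should have less p62, and electron microscopy should reveal more double-membraned autophagosomes per cell profile.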